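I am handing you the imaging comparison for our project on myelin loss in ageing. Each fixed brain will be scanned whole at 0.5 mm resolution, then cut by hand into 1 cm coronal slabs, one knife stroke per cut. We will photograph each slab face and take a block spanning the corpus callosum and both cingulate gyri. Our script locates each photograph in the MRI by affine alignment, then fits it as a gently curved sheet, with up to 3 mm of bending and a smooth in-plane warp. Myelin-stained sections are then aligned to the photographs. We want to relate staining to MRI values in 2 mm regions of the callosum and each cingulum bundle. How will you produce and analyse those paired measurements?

Each pair will be a stain value and an MRI value that supposedly come from the same tissue. That requires the section to map onto the photograph, and the photograph onto the brain as it lay in the scanner. Where could a good overall fit still put me in the wrong 2 mm?

An oblique cut is handled by the affine step, and gentle bowing by the curved sheet. A single stroke should avoid sawing ridges. Section shrinkage is largely recoverable against the photograph, provided sections come from close to the face. None of those changes my plan.

But the sheet assumes that neighbours in the photograph were neighbours in the scanner. That holds across the callosum. The two cingulate gyri, however, face each other across the interhemispheric fissure, joined only through the tissue below. They can splay, close together or slide in opposite directions during handling and cutting. Even a perfectly flat cut could then correspond to a surface with a step at the fissure in MRI space. A smooth fit would spread that step into both sides, however much bending it allows.

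Would it matter? Fixed tissue is fairly stiff and the cingulum lies near the callosal attachment, so displacement may be small. Yet the bundle is narrow, and a millimetre could mix cortex into its MRI value while the stained region remains pure white matter. Atrophy widens the fissure, so the error might also track age. I consider this a credible risk, though I cannot tell its size.

I will use the script for initial placement, then refine the callosum and each cingulate gyri separately in both registrations, with no smoothing across the fissure. I will check each piece against local landmarks withheld from fitting, excluding regions that miss by more than about a millimetre. Then I will pair mean stain optical density with mean MRI value in regions inside the white matter, and fit a mixed model including tract and age, with slabs nested within brains.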